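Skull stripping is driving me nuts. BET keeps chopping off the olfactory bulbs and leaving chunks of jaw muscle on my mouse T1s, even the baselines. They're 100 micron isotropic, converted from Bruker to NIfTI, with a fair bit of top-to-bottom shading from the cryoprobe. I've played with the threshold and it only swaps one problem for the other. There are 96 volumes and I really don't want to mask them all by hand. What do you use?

I'd run N4 bias correction, then use ANTs to propagate a single template mask. BET expects a roughly human-shaped brain, and the shading means no one threshold will suit both top and bottom.

First check that the orientation and voxel size survived conversion. Run N4BiasFieldCorrection with a rough head mask and a spline distance of around 10 mm, scaled up if your headers are enlarged tenfold. Build a template from 10 to 15 scans with antsMultivariateTemplateConstruction2.sh, and mask it carefully in ITK-SNAP, bulbs included. Register each animal's baseline to it with rigid, affine and SyN stages, then bring the mask back using antsApplyTransforms with GenericLabel interpolation.

For repeat scans, register rigidly to that animal's baseline and reuse its mask, so enhancement can't shift the boundary. If the jaw pulls a registration off, restrict the metric to a template mask dilated by a few voxels.

If you'd rather skip the template, try RATS or PCNN3D after N4. Both were designed for rodents, though the bulbs may need touching up. If you're stuck with BET, N4, tight cropping and tenfold voxel scaling usually help.

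Test on five awkward scans before running all 96, then check a montage of midsagittal overlays. Apply the final masks to the original images for quantification, since N4 can flatten real enhancement.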